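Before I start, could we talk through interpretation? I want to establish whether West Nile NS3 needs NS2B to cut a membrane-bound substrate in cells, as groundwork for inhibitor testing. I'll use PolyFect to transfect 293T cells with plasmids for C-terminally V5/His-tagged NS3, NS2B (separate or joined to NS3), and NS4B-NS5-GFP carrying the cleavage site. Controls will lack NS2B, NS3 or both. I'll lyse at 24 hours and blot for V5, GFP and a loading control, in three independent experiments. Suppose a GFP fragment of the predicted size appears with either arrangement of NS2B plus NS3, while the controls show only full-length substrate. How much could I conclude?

The lane I'd look at first is NS3 without NS2B on the V5 blot. NS2B helps NS3 fold, so if NS3 alone were barely present, the missing cleavage could simply reflect missing enzyme. You're already measuring that, though. With a reasonably comparable V5 band and plenty of intact substrate in that lane, low expression won't explain an all-or-none difference.

The other controls cover the main alternatives. A host protease or spontaneous breakdown should also give the fragment without NS3, and the lane with only NS2B shows that the cofactor isn't enough. Getting the predicted size with both separate and joined NS2B argues against a quirk of the fusion.

So, given that pattern across three experiments, you can conclude that NS3 needs NS2B for detectable cleavage of this membrane-bound substrate in 293T cells, and that NS2B works either linked or supplied separately. That holds whether NS2B acts by completing the active site, bringing NS3 to the membrane, or both, and it is a sound basis for inhibitor testing.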